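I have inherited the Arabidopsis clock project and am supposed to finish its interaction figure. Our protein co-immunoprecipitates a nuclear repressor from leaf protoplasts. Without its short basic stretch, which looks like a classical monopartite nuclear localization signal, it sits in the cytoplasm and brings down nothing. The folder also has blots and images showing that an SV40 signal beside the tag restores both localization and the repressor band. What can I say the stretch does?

I can't say it serves only for import. The added basic signal might replace it in binding, even from far away. That explanation is untested, but I can examine the native stretch myself. Importin cares least about the third residue of the four-residue core, so I'll change just that one, to alanine and separately to something milder, with no added signal. I'll confirm nuclear localization and repeat the co-IP beside wild type and the deletion. If a nuclear mutant loses the repressor, the stretch matters beyond import. If both keep it, the question stays open.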